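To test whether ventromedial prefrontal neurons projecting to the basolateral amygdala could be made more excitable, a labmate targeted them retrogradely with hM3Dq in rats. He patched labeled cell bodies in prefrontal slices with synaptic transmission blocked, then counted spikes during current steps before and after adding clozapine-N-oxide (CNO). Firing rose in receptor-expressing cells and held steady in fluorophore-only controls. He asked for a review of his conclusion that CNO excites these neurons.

Rejecting his conclusion would confuse firing with release. The concern with hM3Dq arises when it is activated on axon terminals, where it can suppress evoked transmission. Findings on that are limited and differ between laboratories, so anyone treating terminals should measure the direction at their own synapse. Here, however, he recorded from cell bodies with transmission blocked, and his claim concerns only their excitability. Spike counts measure that directly. He should compare the changes between groups as usual and report that CNO excites the targeted neurons.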